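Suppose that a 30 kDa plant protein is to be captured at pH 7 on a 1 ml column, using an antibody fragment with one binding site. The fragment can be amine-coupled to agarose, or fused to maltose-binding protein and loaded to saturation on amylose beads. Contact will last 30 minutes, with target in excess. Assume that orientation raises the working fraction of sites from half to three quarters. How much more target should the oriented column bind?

The problem supplies a performance per molecule but asks for a total per volume. These move together only if the number of molecules stays the same, and adding an anchor may reduce it, probably by taking up bead surface. Streptavidin anchored on dextran, for instance, can be so sparse that amine-coupled agarose binds twice as much.

The tempting answer, 50% more, therefore assumes equal densities. Here the bulky maltose-binding partner gives reason to doubt that, although the direction cannot be known without measurement. If the amylose carries less than two thirds as many fragments as the agarose, the supposed improvement loses protein.

Rank the columns by density multiplied by targets bound per ligand. Measure nmol of ligand per ml of settled resin, converting with the whole fusion's mass. Capacity in mg/ml is then density × 1 site × efficiency × 30 ÷ 1,000, with efficiency 0.5 or 0.75. Confirm each estimate by overloading and subtracting flow-through and washes from input, and fill the column with whichever resin holds more.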